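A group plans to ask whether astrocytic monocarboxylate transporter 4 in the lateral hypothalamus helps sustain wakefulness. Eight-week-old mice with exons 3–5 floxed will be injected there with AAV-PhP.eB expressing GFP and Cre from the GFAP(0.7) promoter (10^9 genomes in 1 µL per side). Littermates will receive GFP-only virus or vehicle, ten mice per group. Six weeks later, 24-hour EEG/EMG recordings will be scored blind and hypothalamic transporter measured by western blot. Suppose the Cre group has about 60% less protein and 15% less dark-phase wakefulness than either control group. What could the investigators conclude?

The interpretation depends first on which cells lose the transporter. Short GFAP promoters can express enough Cre in neurons to cause recombination. However, brain MCT4 is predominantly astrocytic, so neuronal deletion is unlikely to explain a 60% protein loss or the sleep change. The remaining protein is consistent with untransduced tissue in the dissection.

Cre itself could injure cells, which GFP-only virus does not control for. It would need to disturb local circuits appreciably, and this is unlikely at the modest dose of 10^9 genomes. Normal orexin neuron counts and little gliosis would be reassuring, while Cre injection into non-floxed mice would test it directly. A 1 µL injection may also spread beyond the lateral hypothalamus, so GFP mapping should define the anatomical claim.

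Given accurate targeting, the investigators could reasonably conclude that astrocytic MCT4 in and around the lateral hypothalamus helps sustain normal dark-phase wakefulness. Agreement between the two control groups argues against an effect of the vector or GFP. The result would not establish that reduced lactate delivery to orexin neurons is the mechanism, which would need lactate rescue or neuronal recordings.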